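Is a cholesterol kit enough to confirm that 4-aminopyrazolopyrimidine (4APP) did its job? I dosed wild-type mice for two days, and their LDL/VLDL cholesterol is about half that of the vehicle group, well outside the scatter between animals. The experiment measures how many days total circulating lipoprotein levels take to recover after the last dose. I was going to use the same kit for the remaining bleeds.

Yes, carry on with the kit. Cholesterol becomes misleading when 4APP is used to test what oxidized LDL does. There, half as much LDL can be nearly twice as oxidized, so the oxidized total barely moves and needs its own measurement per mL of plasma. Your endpoint is the recovery of total lipoprotein levels, which involves no inference about oxidation, and cholesterol is a suitable measure of it. Keep sampling time and feeding conditions consistent, bleed the vehicle group in parallel, and plot treated values relative to vehicle until they converge.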